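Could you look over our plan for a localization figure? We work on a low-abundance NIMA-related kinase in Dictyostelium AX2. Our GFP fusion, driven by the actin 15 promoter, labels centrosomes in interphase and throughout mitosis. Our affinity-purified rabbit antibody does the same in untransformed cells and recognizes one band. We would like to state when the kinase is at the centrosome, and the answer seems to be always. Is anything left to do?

Yes, the timing is still open. Overexpression can make a transient kinase look permanent, and so could an antibody that also binds a similarly sized structural protein. Their agreement therefore confirms neither.

Knock mNeonGreen into the kinase's own locus without adding a promoter. Verify the replacement by PCR, and compare growth, development and mitotic duration with AX2. Then film through division with red tubulin, scoring when the spot appears and disappears. Should the signal be weak, switch to tandem mNeonGreen and leave expression alone. Build the figure from those movies.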